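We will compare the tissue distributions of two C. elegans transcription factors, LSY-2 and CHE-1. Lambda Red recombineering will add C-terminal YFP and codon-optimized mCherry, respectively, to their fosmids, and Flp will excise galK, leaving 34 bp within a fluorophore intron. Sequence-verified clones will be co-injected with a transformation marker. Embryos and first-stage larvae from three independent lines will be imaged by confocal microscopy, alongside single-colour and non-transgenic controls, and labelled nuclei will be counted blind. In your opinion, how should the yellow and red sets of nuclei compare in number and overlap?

Fosmids carry roughly 30 to 40 kb of genomic DNA, usually enough to retain a gene's regulatory elements, and the fused transcription factors take their fluorophores into the nucleus. Could the tag or scar distort the pattern? The 34 bp scar lies in an intron and is spliced out, while C-terminal tagging leaves the promoter and other regulatory sequences in place. A tag might reduce protein activity, but the animals retain their endogenous genes, including the CHE-1 that maintains its own expression. Neither feature is likely to change which cells are labelled.

Yellow nuclei should greatly outnumber red ones. LSY-2 is expressed almost ubiquitously, so YFP should mark up to hundreds of nuclei across many tissues in embryos and larvae. CHE-1 specifies the ASE taste neurons, so mCherry should typically mark two head nuclei, ASEL and ASER, from the time they arise in the embryo. Allowing for occasional mosaic loss of the array, all three lines should show this red pair as a tiny subset of the yellow population.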